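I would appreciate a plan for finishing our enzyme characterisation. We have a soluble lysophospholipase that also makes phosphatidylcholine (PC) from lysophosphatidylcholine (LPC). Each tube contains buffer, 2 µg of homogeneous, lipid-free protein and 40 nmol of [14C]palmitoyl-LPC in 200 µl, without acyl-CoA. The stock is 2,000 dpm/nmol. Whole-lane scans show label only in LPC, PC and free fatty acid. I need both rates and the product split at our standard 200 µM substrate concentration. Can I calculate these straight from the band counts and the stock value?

Yes, you can. Extra precautions are needed with microsomes, which bring their own LPC. That pool dilutes the label and sets the appropriate dose, since greatly exceeding it may hide the transacylation those membranes would otherwise show. Your protein is lipid-free, so there is no pool to match or correct for. Keep your 40 nmol and proceed as usual.

1. Prepare replicate tubes and enzyme-free blanks at your standard temperature and pH. The blanks will account for stock impurities and spontaneous hydrolysis.

2. Stop reactions at several early times by extracting with chloroform and methanol. Aim to consume no more than about a tenth of the substrate, so that its concentration stays near 200 µM.

3. Separate the lipids by TLC beside authentic standards, and count all three bands. Membranes can pass label from PC into diacylglycerol, but your scans show no further product to include.

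4. Convert counts to dpm and check that the bands together account for the radioactivity added. Then subtract the blanks from the products and scale for the fraction of extract loaded.

5. Divide fatty acid dpm, H, by 2,000 to obtain nmol hydrolysed.

6. Divide PC dpm, T, by 4,000 to obtain nmol of PC. Each PC molecule receives two acyl groups from the stock, so its specific activity is twice that of the LPC.

7. Calculate T/(T + H) for the share of consumed LPC that went through transacylation. The remainder was hydrolysed.

8. Plot each product against time, fit the linear portion, and divide the slope by 0.002 mg to obtain nmol per minute per milligram.

Report both rates and the split as properties of the purified enzyme at 200 µM palmitoyl-LPC, giving the buffer, temperature and variation among replicates.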